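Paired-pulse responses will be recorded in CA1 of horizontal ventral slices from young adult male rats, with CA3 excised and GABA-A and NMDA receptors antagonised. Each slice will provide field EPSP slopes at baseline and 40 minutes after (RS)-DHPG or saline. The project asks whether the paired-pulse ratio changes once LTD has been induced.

Estimating maximal LTD in this preparation would require a concentration series, because 100 µM DHPG gives only around half the attainable depression. This analysis needs only that LTD be present, so the standard ten-minute application of 100 µM is appropriate.

We will verify induction by comparing depression of the first EPSP with that in saline controls. The paired-pulse ratio will be the second EPSP slope divided by the first. We will then compare its change from baseline between slices given 100 µM and those given saline, treating the rat as the experimental unit.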